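What connects today's two readings? One concerns counting DNA breaks by enzymatically attaching fluorescent nucleotides. Ordinary nucleotides in the same mixture probably win the race for the ends, so real breaks go unseen, however carefully the spots are counted.

The other concerns tethering enzymes to oil droplets in yeast. Tethering several can give less product than tethering the best alone, probably through crowding. Both seem to involve rivals for a resource that doesn't grow when they are added.

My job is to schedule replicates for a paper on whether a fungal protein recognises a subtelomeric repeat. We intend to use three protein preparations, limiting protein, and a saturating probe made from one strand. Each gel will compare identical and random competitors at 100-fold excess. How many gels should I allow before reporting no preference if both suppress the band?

I would be replicating a contest for a fixed pool with very unequal entries, and the minority loses such contests reproducibly. My protein stands where the DNA ends and droplet surface stood, with the probe being crowded off. Given a tenfold preference, random DNA still leaves only about 9% of the band. More gels could just make me confident in a wrong conclusion.

So no number of these gels will justify "nonspecific". Nor can I simply thin out the rivals, as those authors might, because the strand I haven't labelled could bind far better. I'll spend the three preparations on direct affinity measurements for each strand, the duplex and matched scrambles. I'll book surface plasmon resonance, allowing three minutes of association and ten of dissociation per concentration. Until I can compare apparent dissociation constants, the draft will say that preference is undetermined.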